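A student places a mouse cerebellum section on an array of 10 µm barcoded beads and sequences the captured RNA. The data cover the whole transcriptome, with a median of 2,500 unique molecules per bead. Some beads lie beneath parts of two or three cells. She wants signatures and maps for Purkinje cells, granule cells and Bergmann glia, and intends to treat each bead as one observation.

**1. What is the usual approach, and when does it fail?**

One normalizes the counts at each location and separates them by independent component analysis. With cell-sized bins and only a few hundred genes, this can yield single-gene components, probably because counts are too sparse for markers to vary together. Such data call for wider bins, often about 40 µm.

**2. Does that concern apply to her beads?**

It does not. Her beads sample the whole transcriptome and typically hold thousands of molecules, so many genes from each cell type are detected together. Beads spanning several cells are also acceptable, since the analysis unmixes overlapping sources. Pooling would needlessly blur the thin Purkinje layer.

**3. How should she proceed?**

She should use individual beads as intended, normalize with sctransform, and run FastICA with about 100 components. After turning each component's most extreme weight positive, she keeps those with kurtosis above 3. She labels them using their maps and genes with absolute loading z-scores of at least 3, merges duplicates, removes artifacts, and maps cell types from the component weights.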